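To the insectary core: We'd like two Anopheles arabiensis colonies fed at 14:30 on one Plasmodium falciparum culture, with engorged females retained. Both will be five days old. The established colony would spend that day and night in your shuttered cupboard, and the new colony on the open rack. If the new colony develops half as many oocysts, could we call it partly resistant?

Reply: Variation between cultures won't trouble you, since both colonies get the same one.

However, each colony has its own housing around the time of exposure. When origin and housing change together, an effect of either looks like an effect of the other, however well the meals match.

Our cupboard is dark and the rack is lit, so the established colony might gain oocysts from its position alone. You could report resistance that doesn't exist.

In An. coluzzii, darkness from a few hours before the meal until morning increases oocyst prevalence and intensity, even at one feeding hour and with similar meal sizes. The reason is unknown, and for An. arabiensis it is only a suspicion, but it would leave your result ambiguous. Let us give both colonies three dark hours beforehand, foil during feeding, and about 18 hours in opaque containers. Over several feeds, a true colony difference should persist under that shared lighting.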